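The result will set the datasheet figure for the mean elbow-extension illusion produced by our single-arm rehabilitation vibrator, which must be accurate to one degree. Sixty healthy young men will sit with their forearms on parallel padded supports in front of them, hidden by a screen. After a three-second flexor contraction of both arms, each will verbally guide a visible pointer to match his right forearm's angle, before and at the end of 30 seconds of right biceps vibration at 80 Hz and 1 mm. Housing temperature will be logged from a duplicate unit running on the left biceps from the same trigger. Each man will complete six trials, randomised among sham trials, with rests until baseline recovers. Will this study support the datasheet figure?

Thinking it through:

Vibrating the biceps at 80 Hz drives its muscle spindles, which the brain reads as a longer muscle and a more extended elbow. Can sixty men pin the mean of that illusion to one degree? If their individual averages have a standard deviation of three degrees, the standard error is about 0.4 and the 95% interval about 0.8 either way. That is adequate, though it leaves little room for bias.

Could muscle history or the reporting method supply such a bias? Spindle sensitivity depends on previous contraction, but the flexor contraction takes up slack the same way each time, and the rests deal with carryover. A constant pointer error subtracts out between the two readings, while sham trials reveal drift. Neither troubles me.

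What about the temperature logging? The duplicate unit sits on the left biceps and runs from the same trigger, so it stimulates the left spindles whenever the right ones are stimulated. The study therefore vibrates both arms, whereas the product vibrates one. Would that matter when only the right is being judged? Position sense at one elbow draws partly on signals from the other, and the brain is sensitive to the difference between them, especially with the forearms side by side. Vibrating one arm creates a large difference, while vibrating both largely removes it. The pointer avoids using the left arm as an explicit reference, but it doesn't silence that arm's input.

I would expect a smaller illusion, although I am less sure of the direction and size than of the coupling. For an illusion of five to ten degrees, a change of a fifth would use up the whole tolerance. More participants cannot average that away, and shams cannot isolate it.

As designed, the study will not support the single-arm figure, because I think the risk of a bias exceeding one degree is substantial. Move the duplicate unit onto a tissue-like dummy, leave the left arm unvibrated, and run the rest unchanged.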